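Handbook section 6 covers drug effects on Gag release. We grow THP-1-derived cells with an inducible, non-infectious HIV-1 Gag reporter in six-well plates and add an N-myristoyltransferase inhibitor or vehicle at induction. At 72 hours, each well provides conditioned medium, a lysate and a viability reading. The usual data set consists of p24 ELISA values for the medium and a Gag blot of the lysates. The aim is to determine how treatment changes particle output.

The detail that matters is that this drug removes Gag's membrane anchor while leaving the protein in the cell. Unassembled Gag can apparently escape in soluble form, and the ELISA counts it. Expect total p24 to rise, perhaps threefold, even when particles become undetectable. ELISA and lysate alone would suggest better budding.

1. Choose a dose that lowers clickable myristate analog incorporation and preserves viability, because dying cells release Gag too. For PCLX-001, start near 1 µM, as doubling it can be toxic.
2. Clear the medium at 3,000 g for 10 minutes to remove cells and debris. Reserve an aliquot for ELISA and record it as "total supernatant p24".
3. Spin the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C. Never skip this step, because it separates particles from soluble antigen.
4. Blot equal proportions of each pellet for Gag, so that band intensity reflects output per culture.
5. Calculate treated divided by matched vehicle for total, pelleted and cellular Gag. Judge release by the pellet. A rising total with a falling pellet and steady cellular Gag indicates blocked assembly with soluble release.
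6. Check an empty pellet by spiking treated medium with particle-containing vehicle medium, which should restore the band. Treat another sample with 1% NP-40 before spinning to test whether pelleting depends on membranes.
7. Use proteasome inhibition to test for degradation, expecting no rescue. Image the cells for loss of Gag clusters that colocalize with CD81, which supports an assembly block.
8. Assay the layer above the cushion for direct confirmation, because soluble release is otherwise only inferred. Its route is unknown.

The threefold estimate rests on one engineered, protease-deficient line. Primary macrophages may hold less Gag after treatment and show no rise. Do not assume it for myristoylation-site mutants or other assembly inhibitors.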